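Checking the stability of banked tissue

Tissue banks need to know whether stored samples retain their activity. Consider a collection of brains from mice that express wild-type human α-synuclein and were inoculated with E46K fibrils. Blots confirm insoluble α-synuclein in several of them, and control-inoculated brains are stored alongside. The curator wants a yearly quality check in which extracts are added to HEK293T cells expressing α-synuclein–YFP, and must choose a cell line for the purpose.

Brain-derived seeds register only if the reporter can adopt their fold and form aggregates that persist in the culture. HEK293T cells divide about daily, so slowly growing aggregates may be lost. An E46K reporter can therefore stay at background although it matches the inoculum, making sound tissue look spoiled. Matching the host alone is no guarantee either.

For this collection, start with full-length α-synuclein–YFP bearing both E46K and A53T. The first mutation is thought to accommodate the fold, while the second accelerates aggregation. Support is narrow and the mechanism has not been tested directly, so run the wild-type and E46K lines beside it initially.

Use blot-positive brain for this validation, because recombinant fibrils can seed reporters that tissue extracts cannot. After about four days, divide total aggregate fluorescence by cell count. Compare each line with its own control-inoculated background, and adopt the one with the clearest separation.

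Finally, exclude residual inoculum. Injected mass, multiplied by the fraction of brain per well and divided by well volume, should be far below the detection limit from a fibril titration.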